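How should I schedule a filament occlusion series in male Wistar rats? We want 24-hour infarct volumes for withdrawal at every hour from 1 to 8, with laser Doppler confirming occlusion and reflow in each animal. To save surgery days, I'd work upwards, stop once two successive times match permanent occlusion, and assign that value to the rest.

Badly seated filaments are what most people would ask about, but your Doppler covers that.

The weakness is extrapolating from a flat stretch when an intervention can both help and hurt. The benefit may run out hours before the harm begins, leaving a deceptive level interval. Your stopping rule would trigger in that interval, so you could understate the late volumes and call late withdrawal harmless.

Infarcts can outgrow the permanent value. In spontaneously hypertensive rats with a snare, release at 2 or 4 hours matches it, but release at 6 hours can reach about one and a half times as much. The mechanism is unproven and reports conflict, so for Wistars with filaments this is only a suspicion. Test it by booking 6-hour, 8-hour and permanent pilot groups first, all measured 24 hours after onset with indirect correction for swelling. Use their means and spread to allocate the remaining days, and leave unmeasured times blank.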